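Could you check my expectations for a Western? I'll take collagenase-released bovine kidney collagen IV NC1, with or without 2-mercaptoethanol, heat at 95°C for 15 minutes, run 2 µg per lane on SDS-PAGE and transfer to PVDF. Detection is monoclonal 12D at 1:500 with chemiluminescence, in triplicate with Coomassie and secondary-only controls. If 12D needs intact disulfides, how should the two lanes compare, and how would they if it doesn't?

SDS and heat separate NC1 hexamers into monomers of roughly 25 kDa and crosslinked dimers of roughly 50 kDa. Their internal disulfides largely survive heating alone, but mercaptoethanol breaks them, and they are unlikely to re-form correctly during blotting.

If 12D needs intact disulfides, the unreduced lane should show monomer and dimer bands, while the reduced lane should be blank or much fainter despite similar total Coomassie staining. If it recognizes a disulfide-independent epitope, both lanes should give clear signal. The reduced bands will usually run slightly more slowly, and their dimer-to-monomer ratio may change, so compare signal across the whole lane. The secondary-only control should be blank in either case.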